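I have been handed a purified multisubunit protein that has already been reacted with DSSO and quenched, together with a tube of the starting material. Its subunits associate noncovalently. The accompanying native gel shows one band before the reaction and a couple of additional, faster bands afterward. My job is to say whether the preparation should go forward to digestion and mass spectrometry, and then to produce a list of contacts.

My first impulse is to fail it, but what I need to know is whether it is assembled in the tube. The gel only tells me what survived electrophoresis. After DSSO treatment, a weak interface can give way during the run despite holding in solution. I do not know how often that happens, as it has been seen in very few proteins. I will mark the bands as provisional and test them.

The deciding experiment is size-exclusion chromatography. I need one column able to resolve half, whole and double masses, a physiological buffer, and similar concentrations of both samples. Shape shifts elution, so the starting material defines where the intact complex belongs.

Matching profiles mean I collect the peak and digest it, whatever a repeat native gel shows. Additional peaks on either side mean I retain just the clearly resolved intact fractions. Only a recovery too small to use justifies throwing the batch out. If even the starting material falls apart on the column, I will need some other measurement in solution at the working concentration.

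Then I want SDS gels of both tubes, reduced and unreduced, to separate existing disulfides from new bridges. I must not demand that the monomer vanish or that a strong top band appear. A small interface, or one without lysines, can stay unbridged in a perfectly good reaction, however much reagent I add.

If the subunits are copies of one chain, I will process monomer and oligomer bands separately. The reduced monomer gives me intrasubunit links. To call anything intersubunit, I need extracted ion intensities showing its absence there, because a missing identification is too weak.

Last, I will place the links on a structure if one exists. I expect most within about 26 Å, alpha carbon to alpha carbon, and will consider flexibility, model error or mixed conformations for the rest. My report should not equate normal elution with unchanged conformation, or absent links with absent contacts.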